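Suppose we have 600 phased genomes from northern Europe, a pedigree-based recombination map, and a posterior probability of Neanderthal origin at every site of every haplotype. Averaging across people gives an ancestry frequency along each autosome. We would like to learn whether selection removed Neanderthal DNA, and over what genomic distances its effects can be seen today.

The customary test correlates frequency with recombination in small windows, but this blends all scales and treats detected ancestry as true ancestry.

Start with the tracts. After t generations they measure about 1/t Morgans, or 1/(tr) bases at a recombination rate of r Morgans per base. For 2,000 generations, that is typically 50 kb.

A caller finds long tracts more easily, so its sensitivity s falls as r rises. Ignoring false positives, observed frequency is roughly s(r) × f, where f is true frequency. Adding genomes refines this product without removing s. Thus neutral ancestry can correlate negatively with recombination, whereas selection against it gives a positive correlation.

Each caller and threshold also has its own s. Expect weak agreement at tens to hundreds of kilobases, and good agreement only beyond several megabases. We must therefore vary the caller and separate the scales.

1. Build maps with several callers, using both mean posteriors and thresholded calls.
2. Interpolate ancestry and recombination onto an even grid, in genetic distance if timing matters. Cap extreme rates or take logarithms.
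3. At every position on each chromosome, take half the difference between the means of adjacent blocks of 1, 2, 4 or more cells, doubling each time. This is the maximal overlap Haar wavelet transform.
4. For two signals' coefficients a and b, each scale has variances mean(a²) and mean(b²), and ρ = mean(ab)/√[mean(a²)mean(b²)]. Weight chromosomes containing that scale by length, and jackknife over them.
5. Correlate maps with each other to find the reliable scales.
6. Correlate each with recombination. A scale holding variance shares p and q contributes ρ√(pq) to the total, which among-chromosome and leftover scaling terms complete.

Infer selection only where callers and thresholds concur, allowing for shared biases and gene density. Suspect negative fine-scale values, although this argument cannot exclude a real reversal of selection.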